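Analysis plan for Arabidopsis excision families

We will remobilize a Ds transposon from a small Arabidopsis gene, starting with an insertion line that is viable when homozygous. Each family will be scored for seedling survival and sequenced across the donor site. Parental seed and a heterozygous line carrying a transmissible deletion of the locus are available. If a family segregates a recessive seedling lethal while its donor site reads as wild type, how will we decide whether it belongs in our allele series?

The customary first move would be to exclude the family on its donor-site sequence. We will not do so, because that read cannot vouch for the remaining gene. In Drosophila, lethal excisions of one P insertion can carry tiny indels 1–2 kb from a clean site. We regard this as a risk to check for Ds, without assuming it occurs.

Complementation will be the deciding test. We will cross family carriers and the parental line to the deletion carrier, genotype the progeny, and score those inheriting both the tested chromosome and the deletion. If both combinations are healthy, we will outcross and map elsewhere.

If only the excision combination dies, we will test available alleles of this gene and its neighbors. We will sequence the full gene and flanks from homozygous seedlings, regardless of amplicon size, and compare them with the parent, accession, reference and other alleles. Unique changes confirmed by a second PCR will be reported as candidates. Every such noncomplementing family will be retained and advanced to transgenic rescue.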